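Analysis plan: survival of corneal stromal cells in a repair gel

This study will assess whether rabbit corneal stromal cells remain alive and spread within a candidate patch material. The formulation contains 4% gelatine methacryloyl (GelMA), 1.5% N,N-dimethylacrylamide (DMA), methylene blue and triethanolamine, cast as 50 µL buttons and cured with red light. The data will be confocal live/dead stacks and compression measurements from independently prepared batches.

The central requirement is that buttons stay at about 4 °C from curing until washing is complete. Brief illumination can leave the majority of DMA free, and it harms warm cells much more than cold ones, probably because they take it up faster. Rapid handling with warm rinses could therefore make a suitable material look unsuitable.

1. We will establish that these cells tolerate the planned cold period without DMA. Evidence of protection is confined to one fibroblast line in one chemistry, and the separate contribution of cold washing is unknown.
2. Using cell-free ink, we will find the lowest pipettable temperature. We will also require cold-cured blanks to remain intact for an hour at 37 °C, because cooling slows the reaction while making uncrosslinked GelMA look solid.
3. The lamp, moulds and wash medium will be prechilled. GelMA will be dissolved warm and cooled before receiving cells harvested for that batch, then cast promptly. The chilling interval will be fixed and recorded.
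4. Curing will take place at 4 °C, starting from ten minutes at 625 nm and about 44 mW/cm².
5. Each button will receive two ten-minute washes in 3 mL of medium at 4 °C. The medium will be exchanged once more before transfer to 37 °C.
6. Each batch will include room-temperature controls. Stiffness will be measured in both groups, since cooling before illumination stiffens some GelMA formulations and leaves others little changed.
7. On days 0, 1 and 7, we will record spreading and calculate viability as live cells divided by live plus dead cells, treating batches as replicates.

Day-zero viability alone will not establish success, because death can be delayed. A fall of about a third on day one will not establish failure if viability recovers and cells spread by day seven. Any stiffness difference will be reported alongside the survival comparison.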